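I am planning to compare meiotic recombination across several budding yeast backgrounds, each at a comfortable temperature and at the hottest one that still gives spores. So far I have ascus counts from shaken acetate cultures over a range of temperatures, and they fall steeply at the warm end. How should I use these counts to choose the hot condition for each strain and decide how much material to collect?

Those counts give the limits in liquid, and the limits on solid medium may be higher. Near the warm extreme, changing to plates can turn a few percent sporulation into a large majority. Retest the temperatures where your counts collapsed before settling for cooler ones.

1. Start three or more colonies per strain in 5 mL YPD each, and grow overnight at 30 °C (25 °C for S. uvarum).
2. Spin gently for two minutes and suspend each pellet in 450 µL sterile water.
3. Plate 150 µL portions on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Hold at each test temperature for ten days, with liquid cultures alongside.
5. Scrape a quarter of each lawn into 1 mL water and count at least 200 cells twice, recording tetrads separately.

The pilot matters because the advantage is established for few strains, and many S. cerevisiae backgrounds fail at 37 °C even on agar. Choose by tetrad yield and use the same method for controls. The number of cells to screen is the tetrads required divided by their fraction of all cells.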